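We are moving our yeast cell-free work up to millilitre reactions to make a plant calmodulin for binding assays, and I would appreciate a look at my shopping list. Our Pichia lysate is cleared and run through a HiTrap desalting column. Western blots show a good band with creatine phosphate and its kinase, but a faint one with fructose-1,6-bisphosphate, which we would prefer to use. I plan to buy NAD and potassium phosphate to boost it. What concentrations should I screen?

Hold the order and make a batch with no desalting of any kind. Your column probably takes away small molecules that glycolysis requires, which creatine kinase can do without. NAD plus phosphate does not seem to repair that loss, and NAD can cost you yield in crude lysate.

Compare crude and column-treated portions of that batch with each energy source, starting from 20 mM and 35% lysate. Keep one template throughout and include reactions without it. Crude lysate may give about twice as much protein with fructose bisphosphate as with creatine phosphate. This is lightly tested, so reproduce it in another batch before scaling up.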